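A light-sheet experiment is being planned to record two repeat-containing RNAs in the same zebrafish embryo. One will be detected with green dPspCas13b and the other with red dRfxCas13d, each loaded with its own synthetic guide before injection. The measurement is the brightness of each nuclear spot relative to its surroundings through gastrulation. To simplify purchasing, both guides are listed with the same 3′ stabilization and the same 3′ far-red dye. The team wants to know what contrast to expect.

The two guides run in opposite directions. RfxCas13d uses 5′-repeat-spacer-3′, whereas PspCas13b uses 5′-spacer-repeat-3′, so an identical 3′ modification lands on the spacer of one and the direct repeat of the other. A simple model shows why this matters.

First, a spot forms when many fluorescent proteins gather on an RNA. With N accessible sites and fractional occupancy θ, its signal is proportional to Nθ.

Second, occupancy depends on the free concentration C of functional complex, roughly as θ = C/(C + K), where K is the dissociation constant.

Third, a functional complex needs a guide that has survived and whose repeat the protein recognizes. When guide is limiting, C ≈ fG, where G is the surviving guide concentration and f is the fraction productively loaded.

Fourth, unbound protein still fluoresces, creating background B. Contrast therefore scales as NfG/[(fG + K)B].

Spacer-end chemistry can preserve G while sparing f. A dye on the repeat risks driving f toward zero, and then no gain in stability or optical sectioning can restore the spot. The guide's dye keeps shining regardless. This mechanism is plausible but unproven, and the known failure is confined to Cy3 on one PspCas13b guide.

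The design follows directly. For PspCas13b, move the dye to the 5′ end, optionally with 2′-O-methyl phosphorothioate on the first three nucleotides. For RfxCas13d, put that protection on the last three nucleotides at the 3′ end, along with any dye. Leave both repeats native, and purify both guides by HPLC.

The model cannot supply an absolute contrast, so measure it. Start each complex separately at about 5.6 µM protein and 8.4 µM guide, injecting about 1 nL. Compare with unmodified and non-targeting guides, especially as the far-red dye needs its own validation. Titrate the proteins independently, since extra dPspCas13b tends to raise background while extra dRfxCas13d can help. Finally, measure spots in the protein channels, exclude nucleoli, and confirm them by single-molecule FISH.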